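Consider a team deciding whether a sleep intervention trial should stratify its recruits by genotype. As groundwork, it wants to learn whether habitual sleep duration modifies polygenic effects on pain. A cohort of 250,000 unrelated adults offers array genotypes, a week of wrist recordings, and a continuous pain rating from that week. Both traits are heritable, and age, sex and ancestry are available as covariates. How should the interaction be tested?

Begin by asking what sets the exposure. Nobody assigns it here: it arises from each participant's biology, possibly including the outcome. When an outcome helps to generate a variable, terms built from that variable can predict the outcome through arithmetic alone.

Imagine that pain amplifies a genetic tendency, g, towards short sleep. Recorded sleep then contains g × pain. An interaction scan finds g's variants, and their score multiplied by recorded sleep contains roughly g² × pain. The coefficient is pushed upward, in a replication cohort too, and robust standard errors cannot move it. The team might design its trial around a relationship read backwards.

The product should therefore use the polygenic score for sleep, which lacks the g × pain term. Split the cohort 80:20 and standardize both traits. In the larger part, regress pain on each variant, sleep and their product, and separately scan sleep additively, always with covariates. In the smaller part, standardize the three resulting scores and confirm that the sleep score predicts sleep. Test interaction score × sleep score, adjusting for recorded sleep, the interaction score, the additive pain score and covariates. Finally, repeat with pain as the exposure, correct for both tests, and check by simulation that each had reasonable power before favouring either direction.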